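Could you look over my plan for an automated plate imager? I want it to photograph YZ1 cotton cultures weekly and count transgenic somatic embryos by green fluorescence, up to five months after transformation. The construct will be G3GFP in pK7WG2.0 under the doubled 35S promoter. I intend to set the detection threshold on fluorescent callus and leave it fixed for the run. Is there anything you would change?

Replace G3GFP with sfGFP or Clover before you transform. All three are strong in callus, but in your system G3GFP is pale in four-month embryos, while the other two stay bright. A threshold that works beautifully on G3GFP callus could therefore miss the very embryos you want to count.

Keep the vector and promoter. Doubled 35S drives strong embryo fluorescence with the other two proteins, so it is not generally inactive at that stage. The fading might come from the variant itself or from silencing in particular lines.

Carry several independent lines, and record which plate positions belong to each. Include empty-vector tissue for background subtraction, choose an exposure that saturates nothing, and check the counting threshold on embryos once they form.

Should you want some other green protein, image about ten independent fluorescent lines of it beside ten of sfGFP, as callus and as stage-matched four-month embryos. Drop it if nearly all its lines lose brightness relative to sfGFP. For this run, clone sfGFP and build the counting routine around that.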